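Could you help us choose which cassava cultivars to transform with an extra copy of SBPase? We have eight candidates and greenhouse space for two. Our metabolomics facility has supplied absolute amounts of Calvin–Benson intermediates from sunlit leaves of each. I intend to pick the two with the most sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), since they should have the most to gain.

Before ranking them, find out how much of each cultivar's SBP is in the cycle. Around half of cassava's measured SBP can remain unlabelled in ¹³CO₂. Whether that is a separate pool or a lookalike compound, the facility's standards cannot expose it, and it could decide your ranking.

1. Give all eight ambient-level ¹³CO₂ in humidified air under growth conditions. Freeze-clamp without shading from ten seconds to sixty minutes, and include unlabelled leaves.
2. Measure all isotopologues, correct for natural abundance, and confirm that S7P and other intermediates label strongly.
3. Take f ≈ 1 − m₀, where m₀ is the plateau fraction with no labelled carbon.
4. Rank on (SBP × f_SBP)/(S7P × f_S7P), showing the raw ratio beside it. This estimate assumes one fully renewed pool and one that never labels.

Do not simply halve every value, because variation among cultivars is untested. Even the corrected ranking gives only a shortlist. Whether SBPase limits photosynthesis must be settled by measuring assimilation once you have altered its activity.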